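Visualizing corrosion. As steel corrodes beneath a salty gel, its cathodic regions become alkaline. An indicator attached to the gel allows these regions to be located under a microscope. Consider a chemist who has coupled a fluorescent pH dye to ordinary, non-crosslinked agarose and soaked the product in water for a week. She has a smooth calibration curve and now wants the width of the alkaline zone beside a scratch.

Dissolve the labeled agarose in DMSO (20 mL per 150 mg dry polymer), precipitate it with acetone, and steep the solid overnight in 200 mL fresh acetone. Water alone can leave a large share of the indicator unattached, free to wander and distort the zone, even when the bath looks clean.

After drying and recasting, bleach small spots and follow them for about 500 seconds, one for over an hour. Intensity finally regained divided by intensity lost estimates the mobile fraction, which should be indistinguishable from zero. This check is essential because experience covers few dyes.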